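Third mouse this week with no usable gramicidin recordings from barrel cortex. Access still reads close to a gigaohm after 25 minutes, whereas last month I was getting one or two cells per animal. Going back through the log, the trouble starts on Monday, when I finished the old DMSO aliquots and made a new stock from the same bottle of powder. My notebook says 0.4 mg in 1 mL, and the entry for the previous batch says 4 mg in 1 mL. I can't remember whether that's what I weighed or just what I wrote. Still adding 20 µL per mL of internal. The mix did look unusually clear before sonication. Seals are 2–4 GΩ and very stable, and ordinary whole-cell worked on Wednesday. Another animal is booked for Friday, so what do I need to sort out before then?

Your new stock is probably ten times too weak. At 20 µL per mL, 0.4 mg/mL gives 8 µg/mL instead of your usual 80, which fits the timing, the clear mix and the stable seals that never perforate.

Before Friday, I would do the following:

- Discard Monday's stock and weigh out 4 mg on an analytical balance, recording the actual reading. Dissolve it in 1 mL of fresh, dry DMSO and freeze it in small, tightly capped aliquots.
- Add 20 µL to 1 mL of internal and check that the old cloudiness is back before sonication.
- If you can get a spare slice, patch two or three cells. Access should be clearly falling by 15 minutes and approaching 100 MΩ or less by about 30.

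On the day, mix into internal warmed to 37 °C just before recording, vortex and sonicate as usual, leave the mix unfiltered because filters can remove gramicidin, and remake it every two hours. In the mouse, change pipettes if access is still above 100 MΩ about 10 minutes after sealing, since slower patches seldom become usable. Seals may be a little harder to get at full strength, so use a brief dip in plain internal to fill the tip if needed, though perforation may then take longer.

If a correctly weighed stock also fails, suspect the powder, especially if the bottle has been opened cold and taken up moisture. Try borrowing some now as a backup, and postpone the mouse if neither batch perforates in slices.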